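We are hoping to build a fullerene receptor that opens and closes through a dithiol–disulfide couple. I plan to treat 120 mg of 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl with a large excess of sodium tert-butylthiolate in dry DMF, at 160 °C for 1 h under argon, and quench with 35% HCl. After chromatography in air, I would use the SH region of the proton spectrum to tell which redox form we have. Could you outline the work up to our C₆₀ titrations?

A quick assignment from missing SH signals would put a disulfide label on a compound with only one sulfur. Your conditions give mainly 2,8-bis(corannulyl)dibenzothiophene, in a yield of around 60%. Like both forms of your intended receptor, it has no SMe singlet, and it shares their symmetry and aromatic coupling pattern. I would proceed as follows.

1. Hold back most of the 120 mg. Since you need both sulfurs, make your first small trial cooler or shorter, although that change is not proven to stop the closure.

2. Quench a sample and count its sulfurs by high-resolution MALDI. This is the measurement that decides the project. Your precursor has a neutral monoisotopic mass of 742.179. The dithiol is 28.031 lighter, at 714.148, and the disulfide is 30.047 lighter, at 712.132. The dibenzothiophene is 62.019 lighter, at 680.160. Allow for any proton or metal adduct.

3. Isolate the main product and record its NMR spectrum in CDCl₃, so that your assignment does not rest on a possible fragment ion. Find the bay protons, which are ortho to the biaryl bond and have only couplings below 2 Hz. In the dibenzothiophene they give the most downfield signal, between δ 8 and 9. Use this as support, since the shift alone does not rule out your intended products. A lower value does not rule out a closed ring either, because the sulfoxide and sulfone appear about 0.3–0.4 ppm further upfield.

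4. If the identity remains doubtful, prepare a reference. Brominate dibenzothiophene at positions 2 and 8, carry out a Miyaura borylation, and attach the corannulyl groups by Suzuki coupling. Compare the two samples' spectra.

5. Repeat the mass measurement whenever you change the conditions. Commit the remaining precursor, and begin the titrations, only when the isolated product is shown to hold two sulfurs.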